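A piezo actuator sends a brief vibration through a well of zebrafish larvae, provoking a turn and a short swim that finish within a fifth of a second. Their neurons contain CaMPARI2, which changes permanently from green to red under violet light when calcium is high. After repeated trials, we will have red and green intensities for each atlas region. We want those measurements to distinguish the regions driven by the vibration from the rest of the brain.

Let f(t) be the fraction of indicator that is convertible at time t after the vibration. For modest conversion, N pulses of irradiance I, duration w and onset d give a red/green ratio of approximately

R = k × N × I × (integral of f(t) from d to d + w),

where k is a constant. Control pulses that end at stimulus onset sample only the baseline, f₀. Dividing by the control ratio therefore cancels the dose and leaves the mean of f during the pulse, divided by f₀. Contrast thus depends on placing a short pulse where f is highest.

If f jumped instantly and then decayed, the earliest pulse would win. However, calcium must accumulate and the protein must change state, which probably explains why onsets near 500-750 ms label more strongly and reliably than 250 ms.

Accordingly, set d = 750 ms, w = 250 ms and N near 100, and report log2(R / median control R). The algebra cannot locate the peak, and laboratories disagree, so test d at 250, 500, 750 and 1,000 ms in your preparation.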